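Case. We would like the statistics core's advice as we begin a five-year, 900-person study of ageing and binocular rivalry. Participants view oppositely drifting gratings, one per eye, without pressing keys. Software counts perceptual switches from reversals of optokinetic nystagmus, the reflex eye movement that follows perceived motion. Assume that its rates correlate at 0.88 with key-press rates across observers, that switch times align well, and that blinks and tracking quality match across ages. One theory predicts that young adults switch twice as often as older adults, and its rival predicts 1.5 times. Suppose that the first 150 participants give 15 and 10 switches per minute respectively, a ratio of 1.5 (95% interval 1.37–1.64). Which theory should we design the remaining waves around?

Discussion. At face value, the interval contains 1.5 and comfortably excludes 2. But the theories concern perceptual switches, and these numbers count eye reversals, so I need to know whether a ratio survives that translation.

Blinks and tracking quality match across ages, which removes the obvious source of unequal error. Sampling noise is already in the interval. If the software missed the same fraction of switches in everyone, that would cancel too.

Extra counts would not cancel. The eye is a motor system with its own drift and corrective movements, and it may reverse during mixed perception without a completed switch. Such events could add a similar background at both ages, pulling the ratio towards one. How much would it take? Subtracting five per minute from 15 and 10 leaves 10 and 5, exactly twofold. A little under four would bring 2 within the interval.

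Does the validation rule that out? A correlation of 0.88 cannot, because adding a constant to everyone's rate leaves correlation unchanged. Good timing shows that real switches have matching reversals, but unless unmatched reversals were also counted, it says little about extras. Equal tracking quality is entirely compatible with an equal background. One false event every twelve seconds is a lot, and the true figure may be far lower, but nothing given measures it. Another 750 participants would only narrow the interval around any bias.

I could compare absolute counts with key presses, but people miss brief switches, and reporting can itself alter rivalry. A better reference is a replay in which both eyes see the same motion, reversing at known times with realistic mixed transitions. Passive viewing through the same software would then estimate false and missed events at each age, although replay only approximates rivalry.

I am confident that these data do not yet separate the theories, even though 1.5 may prove right. My advice is to design around neither for now, run that replay calibration in a subset of young and older participants, and let the corrected ratio, with its added uncertainty, guide the later waves.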